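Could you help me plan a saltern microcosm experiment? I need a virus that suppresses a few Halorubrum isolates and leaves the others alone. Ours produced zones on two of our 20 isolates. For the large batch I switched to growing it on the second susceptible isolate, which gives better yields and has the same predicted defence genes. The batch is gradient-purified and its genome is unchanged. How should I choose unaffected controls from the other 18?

Retest before choosing, because you changed the producing strain. In phages, that alone can expand spot-test coverage from a tenth of a panel to well over half, despite purification, unchanged genomes and matching defence annotations. Whether your archaeal virus behaves similarly is uncertain.

1. Prepare a comparison stock on the original isolate.
2. Match its titre to the large batch and spot both on all 20 isolates in triplicate, counting turbid zones too.
3. Choose controls untouched by the batch you will actually add.
4. Check those controls against virus grown on each permissive microcosm member.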